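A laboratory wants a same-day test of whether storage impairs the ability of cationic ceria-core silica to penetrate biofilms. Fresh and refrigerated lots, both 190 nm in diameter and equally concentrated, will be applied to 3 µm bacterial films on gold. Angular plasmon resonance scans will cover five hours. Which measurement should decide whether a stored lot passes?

Begin by noting that the test material can alter the substrate on which it is measured. A reading sensitive to both may then register the substrate's retreat more strongly than the material's advance.

Resonance angle has this weakness. Arriving particles push it up, yet it can move downward for about eight hours for good and poor penetrators alike, probably because the film's base loosens. An angle threshold could fail even the fresh lot.

Base the decision on reflectivity at the dip minimum, which responds to penetration sooner. The waveguide feature is unsuitable, as it can be faint and may not survive exposure. Inject when growth signals plateau, fit the dips without rescaling, and subtract a particle-free control from the change since injection. Validate the test against confocal depth images, then pass stored lots whose sustained reflectivity rise matches the fresh lot's in size and speed, within replicate variation.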